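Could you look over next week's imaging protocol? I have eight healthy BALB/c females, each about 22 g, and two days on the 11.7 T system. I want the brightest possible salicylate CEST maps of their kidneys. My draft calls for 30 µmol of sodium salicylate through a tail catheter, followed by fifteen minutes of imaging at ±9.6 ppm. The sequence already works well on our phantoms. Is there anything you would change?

Switch half of the mice to equimolar aspirin DL-lysine, and extend every scan to 60–70 minutes. Aspirin would look blank in your phantoms, yet a mouse deacetylates it within minutes. Its renal contrast can climb sooner and reach about three times that of injected salicylate, seemingly because more agent arrives. Both peak at 30–40 minutes, well after your draft stops.

1. Make the aspirin salt just before use, at 98 mg/mL (300 mM) in sterile water. Each mouse gets 100 µL, about 240 mg/kg of aspirin, so establish tolerability before dosing the whole group.
2. Before injection, record a field map, unsaturated M0 images and baselines at both offsets. Saturate at 6 µT for 3 seconds, with a repetition time of 10 seconds.
3. Inject, alternate the offsets, and plot the change from baseline in 1 − Mz/M0, taking Mz from the +9.6 ppm images.
4. Smooth over about 20 images, or fewer if the upslope blurs. Muscle should stay nearly flat.

Keep the salicylate group, because the size of the gain is not firmly established and this will measure it on your system.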